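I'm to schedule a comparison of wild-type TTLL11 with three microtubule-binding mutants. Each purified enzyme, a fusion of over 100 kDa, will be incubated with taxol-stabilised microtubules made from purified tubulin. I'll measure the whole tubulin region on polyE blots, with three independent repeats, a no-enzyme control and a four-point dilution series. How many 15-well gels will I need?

The count depends on whether one box can stand for one substrate, since anything running alongside would be added in. With HEK293T lysate it couldn't. There, an unidentified protein between α- and β-tubulin stays glutamylated by binding mutants and flatters them, so β has to be located separately and the middle band excluded.

But that protein comes from the cells. My reactions use purified tubulin, and the enzyme runs far above it, so the signal in my box belongs to tubulin.

Each repeat needs four enzyme lanes, one control, four dilutions and a ladder, making ten lanes. I'll book three ordinary gels, one per repeat, measure the whole region, subtract the no-enzyme signal, and express each mutant relative to its own gel's wild type.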